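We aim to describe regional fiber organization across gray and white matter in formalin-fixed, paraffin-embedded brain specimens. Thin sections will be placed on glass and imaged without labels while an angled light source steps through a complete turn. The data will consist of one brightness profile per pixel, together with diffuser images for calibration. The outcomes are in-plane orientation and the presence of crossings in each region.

The primary analysis will use sections imaged with their paraffin intact. Routine dewaxing leaves only white matter reliably measurable, and stains recover gray matter incompletely.

Exposure will be chosen in wax and held constant, with illumination at about 45° every 10–15°. Following division by blurred, normalized diffuser frames, each pair of opposing peaks will yield (φ₁ + φ₂)/2, modulo 180°. Additional pairs will mark crossings.

Staining will wait until gray matter maps prove coherent across neighboring sections. Since evidence favoring wax remains sparse, we will also scan one neighbor dewaxed.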